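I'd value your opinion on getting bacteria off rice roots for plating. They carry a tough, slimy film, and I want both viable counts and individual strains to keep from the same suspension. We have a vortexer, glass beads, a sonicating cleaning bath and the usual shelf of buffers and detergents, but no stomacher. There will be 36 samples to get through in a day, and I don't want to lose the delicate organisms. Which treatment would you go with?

I'd vortex with glass beads in plain buffer. That shears off slime with little killing and is easy to standardise across 36 samples.

1. Rinse off loose soil, blot, and weigh about 1 g of roots into a 50 mL tube containing 10 mL sterile PBS and 2 g of 3 mm beads. Avoid fine beads, which lyse cells.
2. Vortex at full speed for four 30-second bursts.
3. Dilute tenfold immediately and spread 100 µL of the third to sixth dilutions on R2A in duplicate. Work in batches of six so that everything is plated within an hour.
4. Incubate at 28°C, count at days 3 and 7, and keep plates for two weeks for slow growers. Restreak keepers at least twice, since slime clumps give mixed colonies.

If the film stays attached, add 30 to 60 seconds in the bath, using cool water and a fixed tube position. Baths vary and can kill sensitive cells, so first compare 0, 30 and 60 seconds on spare roots, choosing the shortest treatment that gives high counts without losing colony types. If cells detach but stay clumped, add 0.01% Tween 80. Avoid SDS and EDTA, which damage membranes.

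You'll need nearly 300 plates, so pour and label them beforehand.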